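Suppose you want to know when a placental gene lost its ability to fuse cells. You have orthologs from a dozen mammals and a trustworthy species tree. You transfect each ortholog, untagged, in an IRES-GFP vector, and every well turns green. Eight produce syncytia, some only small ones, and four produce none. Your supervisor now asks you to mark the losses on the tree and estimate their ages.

Every loss you draw depends on a zero being real. A feeble fusogen can score zero simply with IRES-GFP behind it, and the glow cannot reassure you, since GFP is translated separately. We have only qualitative evidence for this, and no established mechanism, so test your own four. Before any tagging, express them untagged with nothing else on the transcript, and score both formats simultaneously with positive and empty-vector controls. Any that reproducibly fuses goes on the tree as functional. Otherwise, you might date an evolutionary event that happened during your cloning.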